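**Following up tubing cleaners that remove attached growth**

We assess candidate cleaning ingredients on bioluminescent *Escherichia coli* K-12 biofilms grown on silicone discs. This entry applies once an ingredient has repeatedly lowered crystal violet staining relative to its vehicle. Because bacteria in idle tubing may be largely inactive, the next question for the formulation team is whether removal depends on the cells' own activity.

1. **Prepare sodium azide in assay medium at 0.5–10% (w/v).** Preservative levels of 0.02–0.2% may leave attached cells responsive, making an ingredient seem effective against inactive bacteria. Established *Salmonella* biofilms in dilute broth can require around 6% for 2 hours. That guide comes from limited work and may not transfer to our discs. The 0.60 g needed for 10 mL of 6% solution could be fatal, so weigh it in the fume hood.

2. **Titrate on fully grown discs.** Measure light every 15 minutes overnight, alongside azide-free discs. Select the smallest dose and briefest pretreatment that keep emission at background for the whole assay. Repeated readings reveal any rebound. Repeat this step whenever the strain, age, surface, or medium changes.

3. **Pretreat, then divide the discs four ways.** Apply ingredient or vehicle, each with or without full-strength azide. Inhibition is reversible, so continued exposure maintains arrest while removal tests recovery.

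4. **Sample at 2 and 4 hours.** Follow luminescence on parallel discs, because suppression must also hold with the ingredient present.

5. **Rinse thoroughly, then stain with crystal violet.** Residual azide releases toxic hydrazoic acid on contact with acid. Using blank-corrected values, percent remaining is 100 × ingredient absorbance / matched vehicle absorbance.

6. **Check the controls.** Azide alone must leave biomass intact for losses to be interpretable. Include equimolar sodium chloride, 5.4% for 6% azide, to assess salt stress. Take viable counts, because light only approximates ATP status and does not establish survival.

7. **Compare arrest with washout.** Removal that stops and then returns points to a cellular response. Removal from discs that stay dark suggests independence from metabolism. No removal in either group is inconclusive and calls for checking viability and ingredient activity on unexposed discs. Report the finding as applying to chemical arrest, since natural dormancy in tubing may differ.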